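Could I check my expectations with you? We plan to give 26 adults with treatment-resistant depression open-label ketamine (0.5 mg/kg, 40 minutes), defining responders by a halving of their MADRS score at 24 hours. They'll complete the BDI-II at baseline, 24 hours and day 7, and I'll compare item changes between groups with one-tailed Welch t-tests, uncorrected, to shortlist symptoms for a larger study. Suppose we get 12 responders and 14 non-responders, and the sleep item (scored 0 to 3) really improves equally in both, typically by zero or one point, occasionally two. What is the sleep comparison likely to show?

The main statistical concern is that sleep changes will take only a few values and be somewhat skewed, whereas the t-test assumes approximately normal group means. Serious distortion would require something like extreme outliers, markedly different skew with unequal group sizes, or almost everyone having the same score. Here the changes are bounded, spread mainly between zero and one, and similar in groups of nearly equal size. The shared skew largely cancels when the means are subtracted, so the false-positive rate should stay near its nominal level.

A second concern is that the MADRS includes sleep, so selecting responders could also select people whose sleep improved. That could matter in real data, but equal true improvement in the two groups excludes it in this example.

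The likely scatter can be estimated roughly. With a standard deviation of about 0.65 points, groups of 12 and 14 give a standard error for the difference of about 0.26. A one-tailed test at 0.05 would therefore need responders to improve by about 0.45 points more than non-responders.

The sleep comparison will most likely show similar improvement in both groups, a difference within about a quarter of a point, and a non-significant result. Sleep has roughly a 5% chance of being shortlisted falsely at each time point. Across all 21 items, about one chance selection per time point would be expected if none truly differed, which is a reasonable cost for a screen that a larger study will follow up.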